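The rim of a retina, where cells are sparsest, is the part most easily lost in dissection. Even a flawless count of the remaining tissue then gives too high a density, because the crowded regions have been allowed to speak for the whole.

Geneticists trim their material too. Keeping only positions successfully read in nearly every genome sounds rigorous, but positions that vary between individuals fail most often. The stricter the filter, the less diverse the population appears.

In each case, the chance of exclusion is tied to the quantity being estimated.

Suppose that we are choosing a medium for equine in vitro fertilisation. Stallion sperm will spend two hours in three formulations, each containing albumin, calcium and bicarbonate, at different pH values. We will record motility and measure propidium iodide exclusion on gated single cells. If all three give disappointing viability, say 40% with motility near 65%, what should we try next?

A single-cell gate is also a trim, and it shifts the average whenever the rejected material is unusual. Here the counterpart of the retinal rim and the variable positions is the agglutinated sperm. Which sperm those are is a matter of biology: in capacitating media, swimmers adhere by their heads and dead cells tend to detach. Three usable media could thus be rejected. Tightening the gate would help no more than tightening the genetic filter. Unlike lost retina, however, the missing cells are still in the tube and can be recovered.

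Change the assay before changing the media. Live staining with clumps gated out puts membrane integrity some 20–30 points too low and inflates total acrosome reaction. Since dispersal injures living cells, first give one million sperm in 1 mL of PBS 1 µL of fixable viability dye for 30 minutes, then fix in 2% paraformaldehyde. Wash, treat with 1% Triton X-100 for ten minutes, wash again and resuspend in Accumax. Rank the formulations only once percent intact is close to or above total motility.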